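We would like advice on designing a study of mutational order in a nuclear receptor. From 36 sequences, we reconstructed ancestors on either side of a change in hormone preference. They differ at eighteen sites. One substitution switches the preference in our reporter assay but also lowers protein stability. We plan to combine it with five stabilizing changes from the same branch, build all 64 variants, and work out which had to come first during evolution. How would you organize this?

Hold the synthesis order until you know that these six changes belong to the same interval. With 36 sequences, a switch residue gained repeatedly in younger groups can be assigned to their common ancestor. It would still switch your reporter, and you would obtain convincing paths through intermediates that never existed.

Begin by filling out each descendant lineage with genome and transcriptome sequences, giving priority to early-diverging species, and include close outgroups. Redo the phylogeny and both receptors, then see which differences remain or newly appear. For each, examine posterior support at both ends of the branch, the number of origins and any intermediates implied by the codons. Confirm that assignments hold as you enlarge subsets of the data. A switch residue confined to separate nested clades probably came later.

Then assay the revised candidates in the revised older receptor, checking the strongest in another reconstruction. Build your combinatorial set around changes whose placement and effect both hold. Your present design could show which orders are functionally possible, but it could not yet support a claim about the historical route.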